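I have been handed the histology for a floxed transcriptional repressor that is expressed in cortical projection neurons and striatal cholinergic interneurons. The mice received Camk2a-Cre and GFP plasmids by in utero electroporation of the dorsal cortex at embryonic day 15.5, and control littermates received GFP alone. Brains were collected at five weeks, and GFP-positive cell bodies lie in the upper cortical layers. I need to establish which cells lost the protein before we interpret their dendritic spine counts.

The name Camk2a-Cre makes me check how Cre got there. With the inherited BAC iCre transgene, most striatal cholinergic interneurons recombine too, and I would expect this repressor to disappear from them. Here, though, Cre arrived on a plasmid directed into dorsal cortical progenitors. Striatal cholinergic cells originate in the ventral forebrain and did not receive it, so I can treat the deletion as cortical. I will stain for the repressor, compare the fraction of GFP-positive neurons retaining it in Cre and control animals, and move on to the spines.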